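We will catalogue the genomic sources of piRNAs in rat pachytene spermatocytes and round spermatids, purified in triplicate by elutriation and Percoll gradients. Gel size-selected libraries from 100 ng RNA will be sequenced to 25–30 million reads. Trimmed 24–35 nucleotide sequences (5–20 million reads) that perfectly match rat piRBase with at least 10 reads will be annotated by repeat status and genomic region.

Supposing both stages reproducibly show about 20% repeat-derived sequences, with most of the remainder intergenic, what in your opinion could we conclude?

One concern is that a ten-read cutoff could admit spurious sequences and distort the proportions. At 5 to 20 million reads, it corresponds to 0.5 to 2 reads per million, which is permissive but reasonable for such a diverse RNA class. Sequences must also have the right length and match piRBase perfectly, which removes most sequencing errors. To dilute a true repeat share of 40% to 20%, false entries would have to make up half the catalogue and be almost entirely non-repetitive. That is implausible in cells so rich in piRNAs.

A related concern is that size and database membership do not prove PIWI binding, so some fragments of abundant RNAs may pass. These would mainly map to rRNA, tRNA or exons, and would not readily create a reproducible intergenic majority. They could shift the smaller categories, and a strong bias towards uridine at the first position would confirm the identity of the bulk.

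The agreement between stages could also reflect cross-contamination of the fractions. However, impurities of roughly 10 to 20% would only soften a large difference. Similarity is expected anyway, because piRNAs made during pachytene persist into round spermatids.

The supported conclusion is that the catalogued piRNAs at both stages derive predominantly from non-repetitive intergenic sequence, with about a fifth from repeats. As repeats make up roughly 40% of the rat genome, they appear under-represented, provided multimapping sequences were retained. This fits the established origin of pachytene piRNAs in long intergenic cluster transcripts, with broad composition maintained after meiosis. The figure applies to piRBase-matched sequences and should be labelled as a share of distinct sequences or of reads. It does not establish their targets, show that individual piRNAs are unchanged in abundance, or demonstrate new production in spermatids.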